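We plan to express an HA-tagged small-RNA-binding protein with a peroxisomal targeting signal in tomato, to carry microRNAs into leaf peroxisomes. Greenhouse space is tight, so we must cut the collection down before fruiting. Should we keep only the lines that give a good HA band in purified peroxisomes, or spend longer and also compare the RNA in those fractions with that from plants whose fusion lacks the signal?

Take the second option. In Arabidopsis, such fusions can deliver small RNA while barely showing on peroxisomal blots, despite being abundant in total extract. In tomato, that is a risk to check.

Purify peroxisomes in parallel from lines with and without the signal, confirm similar marker levels, and probe for a microRNA present in both lines' total RNA. Load more protein for detecting the fusion than for the marker. If neither cargo nor fusion is detectable, treat import as unproven. If cargo arrives only with the signal, keep the line.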